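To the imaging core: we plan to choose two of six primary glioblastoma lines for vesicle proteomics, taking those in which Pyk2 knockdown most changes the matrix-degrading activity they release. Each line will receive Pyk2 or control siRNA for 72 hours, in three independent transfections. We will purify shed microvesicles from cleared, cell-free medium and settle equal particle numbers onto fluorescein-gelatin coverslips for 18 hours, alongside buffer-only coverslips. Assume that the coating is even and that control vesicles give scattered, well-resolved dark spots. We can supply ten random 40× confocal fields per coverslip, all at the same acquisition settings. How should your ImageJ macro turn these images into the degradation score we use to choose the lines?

These coverslips receive purified vesicles, and the controls give separate dark spots on an even background. With no cells present, there is no cell area or nuclear count to divide by, and no migration or cell shadow to confuse with digestion.

The vesicles are loaded at equal particle numbers, so the score will describe activity per particle and leave out changes in how many are shed. That suits a proteomic comparison of vesicle contents. After settling, their proteases cut gelatin, and fluorescent fragments diffuse away. Enzyme could also escape and dim the whole coating, which would favour measuring mean intensity. However, purification should remove most soluble enzyme, and well-resolved spots suggest that digestion is mainly local. Mean intensity would bury that small signal in brightness differences between coverslips.

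The spots then become pixels. Counting them would mislead if neighbours merged or if knockdown changed their size, whereas total dark area captures both number and size. Complete digestion could limit how dark a spot gets, but scattered spots leave plenty of room for area to change. Coating defects should appear on the buffer coverslips too, and fixed acquisition settings make a common threshold reasonable.

Finally, the pixels become a ranking. Ten fields improve the estimate for a coverslip, but the independent units are the three transfections. Absolute differences would favour lines with high starting activity, so I prefer a ratio.

I would have the macro smooth lightly, apply one threshold per batch set from the buffer-only images, exclude single-pixel specks and report the percentage of each field that is dark. Average the ten fields, subtract the buffer value, and calculate the log ratio of knockdown to control for each transfection. Choose the two lines with the largest mean change in either direction. My one check would be to inspect masks overlaid on a blinded sample of images before ranking. I am fairly confident that this ordinary area measurement will identify large effects, though closely ranked lines may be effectively tied.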